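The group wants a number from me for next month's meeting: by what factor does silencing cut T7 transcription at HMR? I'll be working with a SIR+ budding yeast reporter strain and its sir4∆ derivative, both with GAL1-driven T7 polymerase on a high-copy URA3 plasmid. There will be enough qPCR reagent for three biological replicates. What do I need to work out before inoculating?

Mostly, I need a clock. Leaving the cells in galactose from the start would give me only 2.5-fold or so, while the block two hours after induction is around 200-fold. Perhaps plentiful polymerase catches brief openings, or perhaps growth history matters, but neither is proven. The leak stays small over eight hours, so I can't simply blame exposure time.

So I'll start in uracil dropout with 2% raffinose. At about OD600 0.7, I take uninduced cells, add prewarmed 20% galactose to reach 2%, and keep diluting with galactose medium to hold that density. My comparison sample comes at two hours, provided the sir4∆ signal is strong.

Then come total RNA, random primers and qPCR. My number is reporter/ACT1 in sir4∆ over reporter/ACT1 in SIR+, given as "at least" if SIR+ is below detection. I need no-polymerase controls and a blot showing equal induction too.

I'd trust continuous cultures only if this pair gave the same ratio both ways at matched density. The slide will show the timed ratio, labeled "two hours after galactose."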